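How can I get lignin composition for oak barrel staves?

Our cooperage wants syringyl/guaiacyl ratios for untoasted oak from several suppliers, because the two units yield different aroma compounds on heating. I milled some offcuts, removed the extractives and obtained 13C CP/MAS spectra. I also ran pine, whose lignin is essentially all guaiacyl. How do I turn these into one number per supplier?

Fit the oak spectra directly, using one shared set of peaks. It is tempting to subtract pine as a guaiacyl (G) template and call the remainder syringyl (S). That would order your suppliers about right, but the ratios would be around half as large and bunched together. The probable reason is that pine has a 153 ppm shoulder, which takes real S signal away with it.

Choose a representative stave and model S at 153 ppm and G at 148.5 and 146.5 ppm, plus any signals overlapping that window. Start with pseudo-Voigt lines that are 90% Gaussian. Refine widths and shapes slightly, keeping centers within about 0.1 ppm. Now hold all of those fixed and let only the amplitudes change from stave to stave, because overlapping peaks otherwise trade area. Divide the S area by the two G areas combined.

This generally comes much closer to HSQC and pyrolysis mass spectrometry. It should carry over from poplar to oak, but success differs between labs, so send a few offcuts for HSQC as a check.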